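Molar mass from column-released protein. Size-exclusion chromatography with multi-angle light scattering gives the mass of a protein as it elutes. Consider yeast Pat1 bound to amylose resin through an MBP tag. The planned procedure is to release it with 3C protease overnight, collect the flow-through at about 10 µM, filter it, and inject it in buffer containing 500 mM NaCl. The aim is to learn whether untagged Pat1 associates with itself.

This design depends on keeping Pat1 dissolved from the moment it loses its tag. Pat1 condenses at submicromolar concentrations, so the modest dilution on a column offers little protection. Its condensates resist salt and glycerol, and can be left on the resin or filter. They do dissolve in arginine, which may compete for contacts that salt leaves intact. Timing matters, because more arginine is needed after a day than after an hour, and aged material may never redissolve.

Begin by eluting a little intact fusion, leaving the rest tagged. Cleave it at the intended concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Within an hour of condensation, adjust aliquots to 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at equal protein concentration. Run high salt and glycerol in parallel. These amounts are starting points, and clearing under a microscope does not guarantee a good yield.

After inspecting the aliquots, spin them and compare equal volumes on a gel:

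Soluble fraction = cleaved band in supernatant ÷ cleaved band in unspun sample.

Take the lowest arginine concentration that gives a value near one. Confirm that the protease works and that the tag stays on the resin in this buffer, then use it for the cleavage. Include the same arginine during filtration and in the running buffer, since an arginine-free column would strip it away and could restart condensation. Equilibrate the detectors in that buffer, retain all fractions, and measure the same day.

Finally, repeat the run at a second arginine concentration that maintains solubility, because arginine may loosen native oligomers. Look for aggregates and, ideally, compare binding activity with Pat1 that never condensed.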